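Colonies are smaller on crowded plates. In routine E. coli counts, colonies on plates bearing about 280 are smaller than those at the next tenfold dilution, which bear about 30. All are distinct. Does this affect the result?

No, this is normal and your count stands. Crowded colonies compete for nutrients and so stay smaller, but each still represents one colony-forming unit. Your plates also agree well, since 280 predicts 28 at the next dilution and you found about 30.

To use both, add the counts and divide by the total volume of original sample plated. With one plate at each dilution, that is equivalent to 310 divided by 1.1, or about 282 colonies on the more crowded plate. Multiply by that plate's dilution factor and divide by the volume plated in mL to get CFU per mL, reporting two significant figures.

Small colonies are easier to overlook, so count crowded plates in good light, marking the base as you go and checking around the rim.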